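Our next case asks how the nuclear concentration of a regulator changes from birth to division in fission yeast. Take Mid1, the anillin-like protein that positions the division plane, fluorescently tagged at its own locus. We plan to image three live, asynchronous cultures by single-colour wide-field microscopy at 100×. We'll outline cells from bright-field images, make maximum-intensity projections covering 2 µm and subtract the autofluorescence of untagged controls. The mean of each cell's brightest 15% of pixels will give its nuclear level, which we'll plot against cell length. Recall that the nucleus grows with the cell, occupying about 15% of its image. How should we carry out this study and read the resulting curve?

A reproducible curve with clean untagged controls could still mislead if the brightest pixels are not nuclear. Mid1 shuttles between the nucleus and a band of cortical nodes directly around it, then largely leaves the nucleus at mitotic entry and joins the contractile ring. The brightest 15% will therefore include nodes during interphase and the ring in mitosis, staying high even as the nucleus empties. This is a substantial pool that changes with cell length, and a 2 µm wide-field projection cannot exclude it.

A larger nucleus also contributes more out-of-focus light at constant concentration. Doubling its volume increases its depth by about 26%, which could create a mild upward trend, though misidentifying the compartment is the larger problem.

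As planned, the curve would report mixed medial Mid1 brightness and should not be read as nuclear concentration. Add a nuclear marker in a second colour, acquire confocal stacks, and measure mean Mid1 intensity within a slightly eroded nuclear mask. Measure the cortex separately, and separate mitotic and binucleate cells before plotting against length. Expect a nuclear drop around mitotic entry, while the interphase trend has to come from the corrected measurement.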